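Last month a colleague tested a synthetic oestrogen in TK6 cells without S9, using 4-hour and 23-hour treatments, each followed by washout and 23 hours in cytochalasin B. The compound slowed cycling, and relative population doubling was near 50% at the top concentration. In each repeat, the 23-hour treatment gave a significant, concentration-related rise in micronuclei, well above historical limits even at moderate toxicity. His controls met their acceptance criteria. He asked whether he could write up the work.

He can write it up now as positive without metabolic activation.

Treatment length becomes a concern when a suspected weak genotoxicant slows the cell cycle and comes out negative after a day or less. Oestradiol can do this despite adequate toxicity and a recovery period. In that situation, a 48-hour exposure followed by about 23 hours in cytochalasin B is a sensible check before accepting the negative.

Here, the 23-hour treatment has already revealed the effect. The increase is reproducible, follows concentration, exceeds historical limits and occurs at acceptable toxicity with valid controls. Whatever delay the compound causes, it has not hidden the micronuclei. A longer exposure would take more cultures and scoring time, and could not overturn the finding.

His report should follow the ordinary format. It should give micronucleus frequencies and relative population doubling at every concentration for both schedules, together with concurrent and historical controls and the statistical tests. The conclusion should identify the cell line and the 23-hour exposure. One clearly positive schedule is sufficient, whatever the 4-hour treatment showed.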